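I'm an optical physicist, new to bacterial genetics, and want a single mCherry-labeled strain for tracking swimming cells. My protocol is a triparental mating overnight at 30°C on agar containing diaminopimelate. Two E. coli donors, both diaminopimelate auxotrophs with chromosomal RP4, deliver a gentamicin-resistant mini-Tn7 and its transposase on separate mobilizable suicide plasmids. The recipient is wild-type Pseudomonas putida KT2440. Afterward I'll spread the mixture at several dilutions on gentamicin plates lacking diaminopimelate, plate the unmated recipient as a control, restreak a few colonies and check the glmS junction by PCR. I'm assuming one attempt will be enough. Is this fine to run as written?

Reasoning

The first issue is whether the donors can survive selection. Diaminopimelate carried over from the mating could briefly support them, and one donor is gentamicin resistant. However, dilution removes most of the supplement, and growing auxotrophs lyse without it. Restreaking should eliminate any stragglers. The supplement itself is an ordinary cell wall precursor and should not trouble the recipient.

Chromosomal RP4 supplies transfer functions in both donors, so no further helper strain is needed. Both plasmids must reach the same recipient, but an overnight mating on agar normally achieves this often enough, and 30°C suits KT2440. Neither suicide plasmid should persist there.

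KT2440 tolerates several antibiotics naturally, but gentamicin is a standard selection for it. The unmated control will reveal inadequate selection or spontaneous resistance, and the junction PCR will distinguish a correct insertion from either.

The remaining issue is whether labeling changes swimming. Tn7 inserts just downstream of glmS without disrupting the gene, and a single copy of mCherry usually imposes little burden. Gentamicin could affect translation and hence behavior, but the insertion is stable without it, so tracking cultures need no antibiotic. The bacterium's own fluorescent pigment, pyoverdine, emits in the blue-green and should interfere little with mCherry imaging.

None of these concerns warrants a change. The protocol is fine to run as written, and one attempt is very likely to yield the single strain required.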